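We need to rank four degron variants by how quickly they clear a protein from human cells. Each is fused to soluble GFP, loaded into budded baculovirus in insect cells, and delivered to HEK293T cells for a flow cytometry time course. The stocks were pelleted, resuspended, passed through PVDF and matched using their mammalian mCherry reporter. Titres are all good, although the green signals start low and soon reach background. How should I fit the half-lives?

First remake the stocks, moving the PVDF step ahead of concentration. Filtering concentrated virus can sharply cut delivery of soluble protein with little effect on titre. Your matched stocks may therefore supply small, unequal amounts of GFP, and a weak pulse that disappears into background cannot support a reliable half-life.

Clarify each harvest (4,000 × g, 10 minutes), filter the dilute liquid (0.45 µm), and pellet it in sterile tubes (80,000 × g, 90 minutes). Resuspend gently in cold sterile PBS and rely on aseptic technique from there, discarding any batch that fails a contamination culture. Do not rescale your old curves, because no general correction factor is known.

Run a dilution series, reading GFP at 4–8 hours and mCherry at 24 hours, and choose doses that give comparable green signals well above background. Then wash off the inoculum and collect your time course. Subtract autofluorescence and fit the decline after uptake has finished to F(t) = F₀ × exp(−kt). Rank the variants by apparent half-life, ln(2)/k, alongside a control without a degron.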